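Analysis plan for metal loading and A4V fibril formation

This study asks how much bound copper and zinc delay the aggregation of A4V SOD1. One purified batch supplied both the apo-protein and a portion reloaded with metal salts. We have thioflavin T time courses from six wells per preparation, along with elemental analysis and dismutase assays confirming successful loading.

These curves arise from protein exposed to added copper, which can irreversibly oxidize cysteines without lowering metal content or activity. Apparent protection may therefore be exaggerated, although oxidation's causal role is unproven. We will add A4V that retains its cellular metals, compare free thiols across all three preparations by maleimide-PEG gel shift, and test reloaded protein under conditions where the cell-metalated protein aggregates. We will credit metal binding only if thiols are preserved and stripping the metals restores aggregation. Otherwise, we will compare cell-metalated with apo-protein and report measured occupancy.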